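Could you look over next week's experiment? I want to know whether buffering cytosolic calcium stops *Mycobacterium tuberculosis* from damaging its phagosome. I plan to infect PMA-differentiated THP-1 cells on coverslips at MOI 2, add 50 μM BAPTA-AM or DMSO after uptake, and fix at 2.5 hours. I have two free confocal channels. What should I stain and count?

Most people would count galectin-8-positive phagosomes and call a decrease protection. In your system, however, 50 μM BAPTA-AM abolishes galectin-8 recruitment while the phagosomes stay damaged, so that count would show a false rescue.

Use your two channels to immunostain galectin-3 and galectin-8 together. Galectin-3 misses some damaged phagosomes, but it is still recruited under this chelator. In both the DMSO and BAPTA-AM arms, score every galectin-3-positive compartment as damaged, regardless of galectin-8. Present galectin-8 separately as a calcium-dependent response, and judge protection from the galectin-3 counts.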